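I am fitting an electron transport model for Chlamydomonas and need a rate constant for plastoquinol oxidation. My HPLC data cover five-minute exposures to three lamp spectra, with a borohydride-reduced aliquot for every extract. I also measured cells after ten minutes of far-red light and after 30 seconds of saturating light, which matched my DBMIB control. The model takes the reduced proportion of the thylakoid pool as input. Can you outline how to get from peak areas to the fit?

A quick fit would give a misleading rate constant by equating your scaled measurements with thylakoid reduction. The short saturating exposure reduces around half of cellular plastoquinone, but minutes of ordinary light can reduce around two-thirds. Scaling then implies a negative amount of oxidized quinone, and clipping merely hides the problem. Your DBMIB match speaks only for the quickly accessible pool.

1. Compute F = untreated plastoquinol area/borohydride-treated area. Report this fraction of total plastoquinone first, and make it the quantity your model predicts.
2. Tabulate 100 × (F − F_ox)/(F_red − F_ox), using the far-red and saturating references respectively. Keep results over 100%, and do not feed this index in as a thylakoid proportion, even below 100%.
3. Collect a time course of F and total plastoquinone per cell. A rising total would point to synthesis, while overshoot at a steady total would fit recruitment from storage.
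4. Try a slowly exchanging storage compartment in the model. Exchange has not been observed directly, so show how strongly your rate constant depends on that assumption.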